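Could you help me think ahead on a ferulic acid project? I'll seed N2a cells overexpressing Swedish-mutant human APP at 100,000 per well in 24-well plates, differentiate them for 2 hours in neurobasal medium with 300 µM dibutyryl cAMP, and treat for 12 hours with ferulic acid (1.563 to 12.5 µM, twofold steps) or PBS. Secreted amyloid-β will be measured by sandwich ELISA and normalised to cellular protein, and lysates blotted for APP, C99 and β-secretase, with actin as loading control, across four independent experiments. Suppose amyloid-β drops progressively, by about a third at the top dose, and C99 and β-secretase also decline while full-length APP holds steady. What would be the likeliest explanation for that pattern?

My first thought is that a dying culture also makes less amyloid-β, so I want to size up toxicity. In roughly 0.5 mL of medium, the top dose supplies about 6 nmol of ferulic acid, far too little to disturb the buffer. This compound generally needs hundreds of micromolar or more to harm cultured cells, at least tenfold above your range. Simple cell loss would also largely cancel on normalising to protein. To explain the result, the remaining cells would have to be sick enough to secrete a third less, yet APP, which turns over within roughly an hour or a few, holds steady. A general failure of synthesis should deplete it well before the longer-lived β-secretase, so toxicity fits poorly.

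Next I wonder whether 12 hours is long enough. Taking a rough β-secretase half-life of 12 to 16 hours, even stopping its synthesis completely would remove only 40 to 50% by harvest, and the average loss over the collection period would be nearer a quarter. C99 turns over much faster and would follow promptly. A one-third fall in accumulated amyloid-β is therefore a little large for reduced synthesis alone, but plausible with faster enzyme degradation or some accompanying inhibition. This affects how the enzyme might be lost more than which cleavage is affected.

Setting the alternatives side by side, I would expect γ-secretase inhibition to raise C99, reduced APP expression to lower the full-length band, and faster amyloid-β clearance to leave C99 and β-secretase alone. Steady APP is compatible with less β-cleavage because only part of the pool takes that route.

I think the likeliest explanation is that ferulic acid lowers β-secretase abundance and thereby reduces β-cleavage of APP, yielding less C99 and less amyloid-β. Whether it does so through synthesis or degradation remains open, and BACE1 mRNA plus a cycloheximide chase would help separate those.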